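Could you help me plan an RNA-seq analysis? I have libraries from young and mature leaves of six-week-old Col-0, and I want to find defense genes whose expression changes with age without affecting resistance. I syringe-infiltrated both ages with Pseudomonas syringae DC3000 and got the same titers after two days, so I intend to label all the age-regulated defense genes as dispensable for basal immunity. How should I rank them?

Hold off on that label. DC3000 can hide resistance differences inside leaves, probably because its coronatine suppresses salicylic acid defenses. Infiltrate both ages with an existing coronatine-deficient mutant and, separately, its parent at OD600 0.0002. Confirm equal starting counts, then compare log CFU/cm² at 48 hours and test the age × strain interaction. If only the mutant grows better in young leaves, mature leaves have extra resistance, and your genes become candidates for explaining it. Results vary between labs, so check your own plants before ranking anything.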